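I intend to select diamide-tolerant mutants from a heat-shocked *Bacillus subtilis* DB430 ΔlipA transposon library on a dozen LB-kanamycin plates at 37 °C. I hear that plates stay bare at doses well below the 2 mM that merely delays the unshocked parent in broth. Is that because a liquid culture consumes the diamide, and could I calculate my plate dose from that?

The plates do stay bare: 400 µM gives no colonies within 40 hours. Consumption is a likely but unproven explanation. Broth growth reflects a whole population recovering, while a colony requires one cell to grow where diffusion may keep replacing diamide. Heat shock, kanamycin and inoculum size also differ and could be responsible, so no conversion follows. Measuring under screening conditions covers all these possibilities. Spread your heat-shocked library at its screening density on LB-kanamycin agar with 0, 100, 200 and 400 µM diamide, and use the dose giving sparse, discrete colonies, expected near 200 µM.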